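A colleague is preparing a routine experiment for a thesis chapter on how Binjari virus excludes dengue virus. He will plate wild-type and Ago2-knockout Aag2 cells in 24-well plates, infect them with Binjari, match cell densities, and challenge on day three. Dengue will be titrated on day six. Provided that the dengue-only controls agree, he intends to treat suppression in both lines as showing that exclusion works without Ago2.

**Review:** The proposed conclusion needs the knockout to remain healthy, and he should expect that it will not. Although normally harmless, Binjari virus reduces the viability of these RNAi-deficient cells to less than half within about four days, well before his harvest. Matching densities equalises numbers without restoring health, and the dengue-only controls never encounter Binjari.

Poor condition probably accounts for part of the suppression in such cells, while real competition for cellular resources may also operate. Either could conceal the disappearance of an Ago2-dependent mechanism. I recommend these changes.

1. Make wild-type Aag2 the main model. Use a stock cleared of resident viruses, as most cultures already contain an insect-specific flavivirus.
2. Infect at a multiplicity of 1 and retain the day-three challenge. Wild-type cells will look normal, with viability down by roughly a quarter. Suppression may be modest or absent.
3. Before comparing genotypes, prepare triplicate Binjari-only and uninfected wells of each line. Examine them microscopically and by MTT assay on days three and six.
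4. Express each blank-corrected MTT signal as a percentage of that line's uninfected signal. A distinctly greater fall in the knockout, or heavy damage to both, disqualifies the comparison. It does not establish why dengue is suppressed.
5. Should both lines remain comparably healthy, check viability in the doubly infected wells and compare intracellular Binjari loads. Keep the original analysis only if health lasts through harvest and the loads are similar.

Persistent infection is no easy substitute. Ago2 knockouts can be too damaged to establish it, and persistence also lowers first-virus levels, so it does not separate out the effect of damage.

He should run the viability pilot first. Unless the lines pass every check, the chapter should report dengue exclusion as measured in wild-type cells and describe the requirement for Ago2 as an open question.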